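A flow cytometry binding assay is meant to tell you how well a protein on a cell's surface catches its target. Add albumin to mimic blood, though, and real binders can glow more brightly, as if their affinity had improved. Possibly it's crowding, or possibly less target sticks to the tube.

Now think of delivering DNA into Ilyonectria fungi stripped of their walls. You add plenty of sugar, purely for osmotic support. Yet sorbitol gives you almost nothing and mannitol works, for reasons unknown. We can't claim one mechanism, but both times a concentrated helper changes the outcome.

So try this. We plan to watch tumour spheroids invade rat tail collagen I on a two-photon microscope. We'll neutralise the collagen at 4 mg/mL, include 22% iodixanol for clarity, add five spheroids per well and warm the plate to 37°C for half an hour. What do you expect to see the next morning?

Which is our concentrated helper? Iodixanol sits where the albumin and sugar sat, and the process exposed to it is fibril assembly. Our examples can't tell you which way it will push. You have to know that bovine collagen can fail to gel in only 3% iodixanol, and gels again when that is taken away. So I suspect you'll find sunken spheroids, and perhaps call them non-invasive when they had nothing to invade.

Let the collagen set before it meets iodixanol. Give it 30–60 minutes at 37°C, then two or three changes of isotonic iodixanol medium. Rat tail collagen and soaking both need checking, so make three cell-free samples: untreated, soaked and premixed. Tilt them, because index matching hides cloudiness. If the suspicion is right and soaking is safe, only the premixed one should run.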